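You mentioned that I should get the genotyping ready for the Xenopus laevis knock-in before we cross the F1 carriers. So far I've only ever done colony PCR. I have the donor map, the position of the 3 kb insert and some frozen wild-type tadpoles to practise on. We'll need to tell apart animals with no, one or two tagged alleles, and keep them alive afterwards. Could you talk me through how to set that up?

Use two PCRs per animal, much like colony PCR with a digestion first. One pairs an insert primer with a genomic primer outside the homology arm to detect the tag. The other spans the insertion site to detect the untagged allele, with extension too short for the extra 3 kb. Untagged product alone means no tagged alleles, both products mean one, and tag product alone means two.

The catch is that laevis usually has L and S copies of each gene. Align both from Xenbase and put your primers' 3′ ends on differences, or the untouched copy will make homozygotes look heterozygous. Keep a few differences inside the product too.

Practise on your frozen tadpoles. Digest 1 to 2 mm of tail in 50 µl of PCR-compatible lysis buffer with 0.2 mg/ml proteinase K for two hours at 56°C, then ten minutes at 95°C. Use 1 µl per 25 µl reaction for 35 cycles, diluting tenfold if it fails. Sequence the product to confirm it's the right copy, then check both insert junctions using skin swabs from your F1s.

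For live tadpoles, anaesthetise at around stage 50 in buffered 0.02% MS-222, clip the tail tip under your approved protocol, and house individually until scored. Avoid stages 45 to 47, when tails regenerate poorly. Include wild-type, carrier and water controls every run, and expect roughly 1:2:1 from the cross.

If no homozygotes appear, sequence the untagged product from a dozen apparent heterozygotes, since primers that look specific on wild type can amplify the other copy once both target alleles are tagged. Redesign if any match that copy. If none do, suspect the knock-in itself.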